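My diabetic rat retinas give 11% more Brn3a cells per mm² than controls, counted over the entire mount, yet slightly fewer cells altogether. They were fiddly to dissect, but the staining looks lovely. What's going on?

Your diabetic mounts are smaller, by a little over 10% on those numbers, and my best bet is that you lost peripheral retina in the fiddly dissections. Ganglion cells are sparsest in the periphery, so trimming it raises the average density while removing relatively few cells. The remaining tissue would still stain beautifully.

The next possibility is that the retinas are complete but shrank more or spread less during fixation and mounting. They could also have been smaller to begin with, particularly if diabetes began while the rats were growing. Either would pack the cells closer, although the lower total would then reflect ordinary variation or some real loss.

To tell these apart, put the existing outlines and density maps side by side, blinded, and measure from the optic disc to the tip of each petal. Ragged margins, short petals and a missing low-density rim point to dissection loss. Then compare densities at fixed distances from the disc, say 1, 2 and 3 mm, in matching quadrants. Trimming should leave these similar to controls, whereas a smaller, intact retina should be denser throughout, with a smooth margin.

If tissue is missing, compare only the regions present in every retina, and don't interpret the lower totals as cell death. Align the mounts on the optic disc and superior pole or, without orientation marks, use the largest disc-centred radius preserved in all of them, leaving the relief cuts out of the area. Report this density beside the whole-mount figure. It can reveal loss that the inflated average hid, but says nothing about the excluded periphery.

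If the mounts are complete, use total cells per retina as your main result and report area alongside it. Either way, treat the animal as your n and check whether any difference exceeds the scatter. Brn3a can fall in stressed cells that are still alive, so confirm any loss with RBPMS.

Next time, measure eye diameter and process both groups together. Fix for about an hour in 4% PFA before peeling out the retina, so it is firmer, and open the eye at the limbus to preserve the ora serrata. Mark the superior pole first, and photograph each mount so you can score completeness before counting.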